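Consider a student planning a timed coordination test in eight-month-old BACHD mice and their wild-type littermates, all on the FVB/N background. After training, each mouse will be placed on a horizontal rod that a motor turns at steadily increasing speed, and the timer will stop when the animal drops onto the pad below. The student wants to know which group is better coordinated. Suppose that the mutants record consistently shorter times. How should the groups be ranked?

The timer here stops at a fall. This is a rotarod test, so a shorter time means that the mouse lost its footing sooner, and the mutants should be ranked as the poorer performers.

Short times need more thought when the clock stops at a destination. On a vertical pole or a rising, narrowing beam, BACHD mice and young N171-82Q mice can finish ahead of controls despite being impaired. Laboratories differ on that result, so anyone using those tasks should check the direction locally against errors and rotarod performance. Sliding and a hurry to reach safety are both possible explanations.

Neither would reverse the reading in this case. The motor sets the pace, and there is no goal to reach early. A mouse that slides off has failed to stay on, and skipping exploratory pauses cannot complete the task sooner. Rotarod latency keeps its usual direction even in the animals that finish first on the pole.

The student can follow the ordinary procedure:

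1. Let the mice settle in the testing room, and record their weights, as is routine for this task.
2. Give both genotypes the same training and use one acceleration program, such as 4 to 40 rpm over five minutes.
3. Run three trials per mouse with equal rests, keeping the operator blind to genotype and cleaning the rod between animals.
4. Record latency to fall, applying a rule chosen beforehand for mice that cling and ride around.
5. Average each animal's trials and compare genotypes with the mouse as the unit of analysis, accounting for sex and weight as usual.

If the mutants' latencies are reliably shorter, the student should report impaired rotarod performance in the BACHD group.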